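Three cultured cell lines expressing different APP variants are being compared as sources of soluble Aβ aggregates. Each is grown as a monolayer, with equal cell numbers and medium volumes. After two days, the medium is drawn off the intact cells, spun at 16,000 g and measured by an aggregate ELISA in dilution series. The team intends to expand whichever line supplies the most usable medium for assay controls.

Start with the routes by which aggregates reach a supernatant. Its concentration can be written as C = (S + fD)/V. Here S is the amount already free in the fluid that survives the spin, D is the amount in tissue deposits, f is the fraction of those deposits released and left suspended, and V is the volume.

In homogenised brain spun at 16,000 g, f is probably much larger for diffuse plaques than for dense cores. The term fD can then put a model with little total Aβ in first place. At 100,000 g that term shrinks, and the order can reverse. Brain must therefore be chosen by plaque compactness and spin force together.

These samples are medium taken from intact monolayers. There are no plaques and nothing is homogenised, so fD is zero and C = S/V. The ordinary comparison answers the team's question.

For each line, find the dilution factor that gives the target signal and multiply it by the volume recovered. Average across replicate cultures, and expand the line with the largest product.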